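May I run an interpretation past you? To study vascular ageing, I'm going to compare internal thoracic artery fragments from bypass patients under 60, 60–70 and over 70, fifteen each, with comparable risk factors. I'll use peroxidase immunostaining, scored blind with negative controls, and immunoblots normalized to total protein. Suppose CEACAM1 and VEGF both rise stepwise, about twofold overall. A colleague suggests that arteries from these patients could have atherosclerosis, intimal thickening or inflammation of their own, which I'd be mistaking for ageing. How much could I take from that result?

My first thought is that your colleague's mechanism is reasonable, since plaque and inflammation can raise VEGF and CEACAM1, and all these donors have coronary disease. But I have to consider which vessel this is. The internal thoracic artery is unusually resistant to atherosclerosis, even in people with badly diseased coronaries, which is a large part of why surgeons graft it. Its intimal thickening is usually mild, and some of that is itself part of ageing.

How much disease would I need to explain the result? It would have to increase across all three age groups despite comparable risk factors, and contribute enough protein to double the signal in whole-fragment blots. Occasional small lesions are unlikely to do that. Your sections also show where the signal lies. Staining across ordinary endothelium or media would fit ageing, whereas staining confined to plaques or leukocyte clusters would support your colleague, particularly as neutrophils carry CEACAM1.

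I also wonder about generalizing from surgical patients. Having coronary disease is common to all three groups, so it doesn't readily produce a stepwise gradient, though it does limit whom the result describes.

I would take the result as good evidence that CEACAM1 and VEGF increase with age in the internal thoracic artery of bypass patients, with local disease an unlikely explanation. I'd note intimal thickness and any lesions while scoring, and keep the design. I wouldn't conclude that either protein drives ageing or regulates the other, or that the increase is exactly twofold in healthy people.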